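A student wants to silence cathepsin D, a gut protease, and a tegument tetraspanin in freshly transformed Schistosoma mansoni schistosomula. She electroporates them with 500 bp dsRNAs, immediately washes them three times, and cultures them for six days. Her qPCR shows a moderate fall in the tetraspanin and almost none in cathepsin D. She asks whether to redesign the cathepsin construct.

A hasty verdict would blame the construct for what is probably poor delivery.

**1. Why doesn't the tetraspanin result prove that delivery was adequate?**

A pulse followed by washing can lower tegument transcripts by about 50% while lowering gut transcripts by only 0–15%. Even a good cathepsin construct could therefore look useless. At this stage, silencing depends chiefly on dsRNA staying in the medium, probably because the larvae begin ingesting it very early.

**2. What should she do next?**

She should soak about 400 unpulsed worms for six days in 1 ml of Basch Medium 169 with 5% serum and 30 µg/ml of her existing dsRNA. She can expect more than 75% knockdown for either gene, measured with primers outside the dsRNA region.

**3. How can she check this explanation?**

Laboratories do not all agree, so she should compare soaking only, pulsing then soaking, pulsing then washing, and pulsing before dsRNA is added. Each needs its own irrelevant-dsRNA control. The washed group estimates what the pulse delivers by itself.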